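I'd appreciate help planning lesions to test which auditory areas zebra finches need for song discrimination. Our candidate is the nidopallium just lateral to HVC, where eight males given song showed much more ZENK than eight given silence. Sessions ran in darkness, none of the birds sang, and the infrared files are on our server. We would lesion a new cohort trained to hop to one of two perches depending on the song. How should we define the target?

Start by finding out whether that patch appears in listeners that stayed still. Playback often makes finches hop despite darkness, and hopping induces ZENK lateral to HVC. Lesioning a movement area could then disrupt perch choice and look like a discrimination deficit.

1. Score the files with treatment concealed and sound muted. Count every bird's hops, steps and wing movements over the session and the hour leading up to it.

2. Let those counts determine inclusion. There is no established threshold, so have someone unfamiliar with the sections derive one from resting controls. Require wakefulness, silence and stillness in both groups, because restless controls stimulate their own hearing. Document exclusions, which may select for weaker responders.

3. Calculate the qualifying fraction p, then run about n/p additional birds to gain n more. Four more still listeners could take eight or more birds. The evidence behind that estimate is slim, so rely on your own rate.

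4. Keep the hoppers as a comparison group, and add birds that hop in silence if you can.

5. In serial sections, quantify HVC, its auditory shelf and the lateral patch individually. Only tens of micrometers may separate them.

6. Graph expression against movement for each region. Because expression can plateau, try log(expression) = a + b × log(1 + movements) + c × playback, with playback coded 1 and silence 0. The effects are separable only if movement overlaps between groups.

7. Look for induction in anterior striatum and cerebellar lobule VI, and review the footage of any still bird showing it.

Draw the target where still listeners exceed still controls. If the patch appears only in hoppers, call it movement-associated and choose another candidate, although a small sample cannot exclude weak auditory responses. If it responds to both, as parts of the posterior lateral nidopallium do, it remains a candidate, but test hopping ability after the lesion.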